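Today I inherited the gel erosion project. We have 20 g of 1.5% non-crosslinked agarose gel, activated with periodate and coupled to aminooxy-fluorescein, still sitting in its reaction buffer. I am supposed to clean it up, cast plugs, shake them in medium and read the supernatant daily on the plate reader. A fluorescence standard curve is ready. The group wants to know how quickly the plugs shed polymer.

The reader will count any escaping dye as lost polymer, so I need all the dye to be attached. My instinct is to soak the gel until the water reads blank, but that cannot exclude slow release. Periodate activates only the chain ends, so bound label is scarce, and something like half the signal could still be mobile after more than a week in water.

I should take the gel apart instead. DMSO disrupts its hydrogen bonds, probably freeing retained dye, and acetone brings the polymer back. My material qualifies because it has no crosslinks, cells or solvent-sensitive ligands.

I have 300 mg of dry agarose, so I will process two 150 mg portions, in the dark and with solvent-resistant filters. Each gets these steps.

1. Filter off the buffer and rinse with 100 mL water, 150 mL acetone and 5 mL DMSO.
2. Dissolve completely in 20 mL DMSO, allowing about 90 minutes.
3. Add acetone until no further dense solid forms.
4. Filter, rinse with 100 mL acetone and soak overnight in 200 mL acetone.
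5. Filter and rinse with 50 mL water, then 100 mL acetone.
6. Air-dry for two days and store sealed at 4 °C.

It is unclear how much the dissolution and the soak each contribute, so both stay. I expect no detectable mobile dye, but the evidence is thin, and I will check by fluorescence recovery after photobleaching.

I will dissolve some product in boiling water, cast a 1.5% gel and cover it with water. On the confocal, I will focus about 100 µm above the glass, record the baseline (Ipre), bleach a 10 µm spot and immediately read it again (I₀). I will follow several spots for about 500 seconds each, and one for 1–2 hours.

The plateau of R(t) = [I(t) − I₀]/[Ipre − I₀] estimates the mobile fraction and should be indistinguishable from zero. A reserved scrap washed only in water will be my positive control. If the purified gel recovers or resists bleaching, I will dissolve, precipitate and soak again before casting plugs.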